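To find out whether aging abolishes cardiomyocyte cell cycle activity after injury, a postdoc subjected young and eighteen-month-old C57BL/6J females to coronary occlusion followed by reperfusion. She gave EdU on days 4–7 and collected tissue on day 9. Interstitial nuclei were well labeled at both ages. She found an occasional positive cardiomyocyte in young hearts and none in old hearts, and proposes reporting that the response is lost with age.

One early window cannot distinguish a lost response from a delayed one. An EdU injection labels only the cells copying DNA soon afterward, and myocytes need not keep pace with their interstitial neighbors. After permanent ligation in young adult FVB/NJ males, their maximum comes at roughly days 12–15, some ten times or more above first-week levels. Those dates are tentative even there, and her strain, sex, ages and injury could move the peak in either direction.

She should therefore map the response at both ages. Separate groups should receive four daily injections in windows staggered through the first three weeks, with identical dosing and a two-day wait before collection. If labeling is still rising at the end, she should extend the series.

She should identify myocyte nuclei by intronic Tnnt2 signal and calculate labeled percentages by animal and zone. Peak values in the permanent ligation model are only about half a percent at the border and two percent within the infarct, so a zero means little without thousands of nuclei. She can then compare the height and timing of the two curves.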